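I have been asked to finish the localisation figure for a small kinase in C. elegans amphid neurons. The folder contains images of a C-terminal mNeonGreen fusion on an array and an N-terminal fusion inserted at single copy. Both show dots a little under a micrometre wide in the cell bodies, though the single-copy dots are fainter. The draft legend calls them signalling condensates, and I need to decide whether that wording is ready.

Unfused mNeonGreen can make largely immobile dots of about this size in worm neuronal cell bodies, even though it is monomeric in vitro. They are strong on arrays and weaker at single copy, which is just what I am looking at. The agreement between our strains tells me little, since both carry the same fluorophore.

So I need two more strains. One will express mNeonGreen alone with the same promoter and at the same level, and I will compare dot size and frequency in unsaturated images of the same neurons at the same age. The other will carry the kinase fused to monomeric EYFP at single copy, because that tag stays diffuse by itself. I must check that it has A206K. Borrowing an mCherry construct would not help, as mCherry aggregates too.

The evidence on this is thin, and our dots could be real. I will believe them if they survive the swap at near-native expression, are missing from the tag-only strain and match antibody staining. For now, the legend will say "possible tag aggregates".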